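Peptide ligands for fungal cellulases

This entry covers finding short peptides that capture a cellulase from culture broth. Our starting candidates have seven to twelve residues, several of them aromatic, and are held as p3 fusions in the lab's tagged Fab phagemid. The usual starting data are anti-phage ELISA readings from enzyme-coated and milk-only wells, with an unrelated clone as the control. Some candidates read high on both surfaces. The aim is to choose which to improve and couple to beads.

ELISA signal reflects everything displayed, including the roughly 25 residues of tags and spacers between peptide and p3. A hydrophobic peptide and this linker can together bind blocked wells. A clean unrelated clone cannot exclude that, and extra blockers still test the same fusion. Steps 1 to 3 matter most.

1. Rebuild each candidate as signal peptide, peptide, three alanines, p3. Remove the tags and intervening amber codon by inverse PCR, since anti-phage detection needs no tag. Do not add a flexible linker by habit.
2. Compare long and short versions before rejecting anything. Run dilution series at matched virion concentrations on cellulase and milk-only wells, including peptide-free phage from both vectors. Holding the peptide constant reveals what its attachment contributes.
3. Adopt the short vector if background falls and cellulase binding persists. If background remains, investigate plastic and milk components, because shortening cannot rescue an intrinsically sticky peptide. Lengthen the spacer only if target binding is lost.
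4. Build the improvement library by fixing essential residues and randomizing tolerant ones. Keep the first residue constant, using glycine if tolerated, to limit signal cleavage bias.
5. Perform two independent selections of one round each, which limits growth bias. Deep-sequence input and eluates, then rank whole peptides by eluate frequency divided by input frequency.
6. Confirm reproducible hits by ELISA, because strong enrichment can accompany weak binding.
7. Test synthetic peptides for selectivity on the final beads. Include earlier leads, since a new format can reverse rankings.

The spacer advice rests on one peptide in one vector with milk blocking. Whether length, tag composition or the amber codon is responsible is unresolved, and intermediate and glycine-serine linkers have not been compared. Three alanines may not suit folded domains or recessed sites, so use step 2 to check your own case.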